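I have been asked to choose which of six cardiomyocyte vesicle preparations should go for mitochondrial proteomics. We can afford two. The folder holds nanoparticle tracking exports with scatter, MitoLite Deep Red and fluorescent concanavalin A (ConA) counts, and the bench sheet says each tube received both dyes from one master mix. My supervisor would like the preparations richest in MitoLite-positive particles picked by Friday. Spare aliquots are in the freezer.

I can't rank these yet. ConA added alongside MitoLite can hide nearly every MitoLite-positive particle, despite their separate targets, so I might just be ranking interference. I'll thaw the spares, give MitoLite roughly an hour alone in the dark (my guess at the timing), then add ConA for another hour without washing. Each preparation also needs matched single stains. For both colors, I'll divide fluorescent by scatter concentration and compare dual with single. If losses exceed replicate noise, I'll try less ConA or a longer wait before choosing our two.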